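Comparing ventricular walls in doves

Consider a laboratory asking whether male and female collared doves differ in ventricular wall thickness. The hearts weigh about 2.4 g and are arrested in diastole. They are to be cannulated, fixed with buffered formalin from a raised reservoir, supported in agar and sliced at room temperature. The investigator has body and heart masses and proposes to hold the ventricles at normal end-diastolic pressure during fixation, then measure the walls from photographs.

The usual first choice is to fix the relaxed heart at a physiological filling pressure, and here that choice is correct.

Filling needs special restraint when small bird hearts are frozen whole with embedding medium inside. Under those conditions even one stroke volume can rupture the right wall, probably because the medium expands while the tissue hardens. The provisional remedy is half a predicted stroke volume per ventricle. These dove hearts, however, are fixed and sliced without ever freezing. That source of damage is absent, and there is no reason to reduce the fill. The work proceeds as proposed.

1. Rinse out the blood, secure the cannulas and clear trapped air.
2. Set the reservoir height to give an appropriate end-diastolic pressure for each ventricle. Use the same settings for both sexes, because differences in distension produce differences in thickness.
3. Check for leaks and maintain the pressure until the tissue holds its shape. Complete fixation by immersion, allowing equal time for all specimens.
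4. Set each heart in agar with its long axis perpendicular to the cutting plane. Oblique slices overstate thickness.
5. Cut uniform transverse slices and photograph them beside a scale. Set aside specimens damaged during dissection or slicing.
6. Choose a reproducible level, such as the final two consecutive slices toward the apex in which the muscular right atrioventricular valve appears. Take the mean of ten measurements distributed along each free wall in each slice.
7. Express each mean as a proportion of equivalent diameter, 2 × √(A/π), where A is the total area of the slice. Average the two slices and compare the sexes, counting each bird once per wall.

Fixation can shrink tissue, so the results are best read as comparisons among identically prepared hearts. They need not reproduce the dimensions of the beating organ.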